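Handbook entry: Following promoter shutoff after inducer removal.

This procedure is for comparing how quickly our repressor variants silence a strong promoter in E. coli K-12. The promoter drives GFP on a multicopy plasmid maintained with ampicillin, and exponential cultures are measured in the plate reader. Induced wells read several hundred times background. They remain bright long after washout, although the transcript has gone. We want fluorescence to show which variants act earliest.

Add the usual intermediate ssrA degradation tag, AAV. This tag can erase the signal when a reporter is a single chromosomal copy, probably because proteases consume the small supply before it matures. Such reporters should start with the slower ASV, particularly if they use the tag-sensitive mNeonGreen. Ours is bright GFP on a multicopy plasmid, the setting behind most published half-lives, so the ordinary choice is appropriate.

1. Confirm that the host has functional ClpXP, because AAV depends on this protease.

2. Fuse AAV to the C terminus of GFP. Expect to lose somewhat under half the brightness, which this reporter can easily afford.

3. Grow the new strain beside one carrying the untagged plasmid and one with no fluorescent protein. These controls show the cost of the tag and the margin above background.

4. Check that the strains are sensitive to chloramphenicol and spectinomycin, then add both to arrest translation. Read fluorescence and optical density every ten minutes for three hours. Without arrest, new synthesis would mask decay.

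5. Subtract background, normalize to optical density, and divide the tagged value by the untagged value. Record when this ratio reaches half its initial value. Using the ratio helps remove changes common to both strains.

6. Repeat in every growth phase the assay covers. Reports from different laboratories are mixed, so rely on the half-life you measure.

7. Wash out the inducer from a strain whose shutoff time is known, and confirm that fluorescence follows. Then compare the repressor variants using the same reporter throughout.

8. If only the tagged strain is dark, weaken the tag or raise expression, since degradation is probably excessive. If decay is too slow, try the faster LVA, but check variability before any single-cell use, because LVA can widen the spread between cells.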